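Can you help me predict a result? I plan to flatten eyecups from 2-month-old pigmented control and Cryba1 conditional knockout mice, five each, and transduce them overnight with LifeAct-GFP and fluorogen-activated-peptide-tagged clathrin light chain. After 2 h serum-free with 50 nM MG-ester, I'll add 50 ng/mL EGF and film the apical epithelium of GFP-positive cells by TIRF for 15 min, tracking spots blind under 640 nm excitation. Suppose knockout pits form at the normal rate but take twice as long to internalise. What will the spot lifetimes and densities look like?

The straightforward prediction is that knockout spots will last about twice as long and be about twice as dense. At steady state, the number of pits on a patch of membrane equals their formation rate multiplied by their lifetime, so doubling the lifetime at an unchanged rate doubles the standing population.

In pigmented epithelium, it is reasonable to wonder whether some tracked spots would be autofluorescent granules. To obscure the difference, these would have to be abundant, comparable in brightness to labelled clathrin, and behave like pits. That is unlikely here. Lipofuscin is still sparse at two months and is excited mainly by blue and green light, so it contributes little at 640 nm. Melanin can fluoresce in the far red, but weakly compared with malachite green bound to its activating peptide, and free dye is nearly dark. Melanosomes are also larger, persistent or drifting objects, whereas pits appear as diffraction-limited spots, brighten and then vanish. TIRF restricts excitation to a thin layer near the coverslip, leaving most pigment outside the field. Any remaining granules should contribute little to a population of tracks with a defined beginning and end.

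The straightforward prediction therefore holds. As a rough illustration, if control pits last 40–60 s, knockout pits will last 80–120 s, with the lifetime distribution shifted towards longer values. Both are short enough for a 15 min movie to capture many complete events. Brief abortive spots, if unaffected, would make the shift in the overall mean somewhat smaller than that among productive pits.

New spots should appear at the same rate per unit area in both genotypes. Within a few minutes of any EGF-induced change, disappearances will again balance appearances. Comparing per-mouse averages, expect roughly twice the lifetime and twice the spots per unit area in the knockouts.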